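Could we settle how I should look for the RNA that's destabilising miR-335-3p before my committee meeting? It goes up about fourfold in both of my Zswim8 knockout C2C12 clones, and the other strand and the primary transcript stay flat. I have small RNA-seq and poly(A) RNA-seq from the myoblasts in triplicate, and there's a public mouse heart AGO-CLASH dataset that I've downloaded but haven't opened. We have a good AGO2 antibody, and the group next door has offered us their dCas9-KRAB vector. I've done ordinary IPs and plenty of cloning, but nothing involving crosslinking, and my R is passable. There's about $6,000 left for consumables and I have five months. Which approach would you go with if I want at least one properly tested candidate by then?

I'd predict sites computationally, then test about ten genes by CRISPRi. Learning CLASH could swallow your five months. Check the recent literature first, and start with Atp6v1g1 and Lpar4 if they're expressed, treating both as unproven in C2C12.

- In month one, scan your expressed UTRs and lncRNAs for perfect seed matches and fold them with RNAduplex. Favour sites with a central bulge of at most seven bases, at least six consecutive pairs in the miRNA's last 13 nucleotides, and both paired segments conserved. Rank by binding energy of the miRNA's 3′ region alone, since pairing there usually drives decay. This may not hold everywhere, so check that Cyrano ranks highly for miR-7. Even a few heart chimeras support binding, but their absence means little. Meanwhile, make the dCas9-KRAB line.
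- In months two and three, test two guides per gene alongside non-targeting and Zswim8 controls. Measure both strands by TaqMan after a week. Knock down your best candidates together too, since triggers can share the work.
- In months four and five, delete the best site with Cas9. You want miR-335-3p alone to rise, with no further increase in Zswim8 knockouts.

Allow roughly $2,000 for cloning and virus, $2,000 for assays and $1,500 for editing. Harvest at matched, low confluence, since differentiation shifts miRNA levels.

If CRISPRi works poorly, delete the top sites directly in pools. If nothing scores, relax the filters, extend the search to coding sequences and find a collaborator for CLASH in your knockouts.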